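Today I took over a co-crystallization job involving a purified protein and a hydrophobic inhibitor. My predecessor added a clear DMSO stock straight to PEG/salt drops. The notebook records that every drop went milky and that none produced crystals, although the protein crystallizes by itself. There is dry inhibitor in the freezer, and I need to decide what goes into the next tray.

A clear stock making milky drops suggests that the inhibitor precipitates once its DMSO is diluted. Using less risks empty sites, so I will switch solvents first. I will make it 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, then add 0.2 µl per 2 µl drop. Micelles may keep it dispersed. Evidence for this recipe is slim, so I will run DMSO beside it, include protein-free and inhibitor-free drops, and check any crystals by omit map.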